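A missing cross-link seems to say that two yeast proteins never touch. Yet the plasmid pESC-LEU carries an overlooked transfer RNA gene that reportedly reduces incorporation of the cross-linking amino acid, possibly by misreading its codon. A tool chosen for one property can bring another that hides a real effect.

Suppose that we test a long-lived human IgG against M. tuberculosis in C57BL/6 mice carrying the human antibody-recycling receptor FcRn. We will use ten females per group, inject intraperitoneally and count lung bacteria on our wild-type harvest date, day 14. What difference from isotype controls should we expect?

The mouse, like the plasmid, is presumed ordinary apart from its advertised feature, so any other peculiarity will be blamed on the antibody. A different line, humanized for Fcγ receptors, can have unexpectedly low lung counts at two weeks and catch up by four. Its cause is unknown, so there is no identified gene to repair. For FcRn mice this is only a suspicion, but low controls could shrink the apparent protection. No difference can be forecast without their baseline.

1. Infect untreated FcRn and wild-type mice together, and harvest seven or eight of each at two, three and four weeks.
2. Choose the earliest time when FcRn counts approach wild-type levels and comfortably exceed the detection limit.
3. Budget provisionally for the Fcγ receptor line's schedule, with doses on days −1 and 10 and harvest on day 21.
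4. Compare anti-human titers at baseline and harvest, since that line's four-to-five-week delay may not transfer.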